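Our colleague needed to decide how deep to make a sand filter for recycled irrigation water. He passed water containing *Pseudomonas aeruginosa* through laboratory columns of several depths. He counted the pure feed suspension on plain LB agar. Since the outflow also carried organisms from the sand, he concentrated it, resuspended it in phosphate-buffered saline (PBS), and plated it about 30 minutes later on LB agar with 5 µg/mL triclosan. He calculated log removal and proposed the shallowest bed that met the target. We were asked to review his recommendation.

The depth should not be approved from these counts. Time in PBS can sharply reduce colony formation by *P. aeruginosa* on LB-triclosan agar without killing the cells, despite their usual resistance. Only the outflow met that combination, so every cell that failed to grow was credited to the filter. Missing half the cells adds about 0.3 log of false removal, and missing three quarters adds about 0.6. Either could make an inadequate bed pass.

Subtracting a constant would be unsafe. Recovery is strain-specific and appears to depend on how densely cells are plated, which may differ among columns. Using triclosan for both feed and outflow would therefore not guarantee that the errors cancel.

We recommend repeating the measurements in this way.

1. Plate both feed and outflow on Vogel–Bonner minimal (VBM) agar without triclosan, which recovers cells well after PBS. If triclosan must stay, use LB broth for every wash, resuspension and dilution, working quickly and keeping the tubes cool.
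2. Verify the choice with three independent cultures of the test strain. Process each in PBS and in LB with the actual delay and temperature, then divide selective counts by plain LB counts. The chosen pairing should give about one. Include the time spent in the test water, because the effect is known from just one laboratory and other liquids cannot be assumed harmless.
3. Plate outflow from an uninoculated column to confirm that sand organisms are suppressed.
4. Handle feed and outflow alike, prepare serial dilutions of 20 µL into 180 µL, and plate several. If a crowded triclosan plate is followed by a nearly empty one, repeat on VBM.
5. Calculate CFU/mL of water as colonies × dilution factor × resuspension mL ÷ (plated mL × original water mL).
6. Calculate removal as log10(feed concentration ÷ outflow concentration) for replicate columns.

He should then choose the shallowest bed whose lower confidence limit meets the target.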